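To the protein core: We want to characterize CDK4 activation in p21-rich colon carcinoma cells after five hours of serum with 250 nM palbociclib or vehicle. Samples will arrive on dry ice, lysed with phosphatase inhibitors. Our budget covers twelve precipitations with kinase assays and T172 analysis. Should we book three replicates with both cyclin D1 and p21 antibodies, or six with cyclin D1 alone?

Loss of phosphate during handling is the common concern, and your inhibitors and cold shipment cover it.

The six-replicate option relies on one pooled fraction to describe the complexes within it. If a treatment shifts activity between those complexes, the pool can stay level, and replication merely makes that level more precise.

Your pool is cyclin D1-CDK4, mostly p21-bound beforehand. After palbociclib its active members are probably p21-free, and our washes should strip off the drug. You could end up confidently reporting no effect.

Please book both antibodies. A dose that inhibits pRb phosphorylation in cells spares T172 phosphorylation and activity in cyclin D1 precipitates but reduces them in p21 precipitates, so each supplies something the other cannot. The evidence is qualitative, from a single line. We'll split every lysate and report both readouts with CDK4 recovery for each antibody. Keep back some whole lysate and confirm inhibition by phospho-T826 relative to total pRb.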